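An output can reach its maximum long before the machinery behind it does, and then the machinery can deteriorate unnoticed. Take yeast, which ferries certain proteins into peroxisomes on a reusable carrier. There is so much carrier that a transport mutant delivers normally. Cut the supply about tenfold, and the mutant falters while wild type carries on.

Or take Borrelia in mice lacking adaptive immunity. A poorly colonising mutant can draw level with its parent, probably because bacterial numbers top out. Give fewer bacteria and the gap appears. Both comparisons become informative under scarcity.

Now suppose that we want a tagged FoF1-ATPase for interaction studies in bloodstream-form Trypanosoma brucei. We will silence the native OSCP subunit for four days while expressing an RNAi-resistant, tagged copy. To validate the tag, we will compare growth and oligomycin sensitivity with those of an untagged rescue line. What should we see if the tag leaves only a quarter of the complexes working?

Notice that we are approving a replacement part through an outcome that may need very little of it. Such tests flatter poor replacements. The ATPase is in surplus, like the yeast carrier, and growth has a ceiling. So expect normal growth and probably little change with oligomycin, whose EC50 moves only about twofold even in severe knockdowns. We might approve a damaging tag.

What you cannot guess from the analogies is the best drug. Limited evidence favours carboxyatractyloside, which blocks the ADP/ATP carrier and shifts EC50 tenfold or more in those knockdowns, probably by rationing the enzyme's substrate. Tag defects may behave differently. Run both rescue lines and the unrescued knockdown through ten threefold doses, reaching millimolar levels, then check ATP-driven polarization with safranin O in permeabilized cells.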